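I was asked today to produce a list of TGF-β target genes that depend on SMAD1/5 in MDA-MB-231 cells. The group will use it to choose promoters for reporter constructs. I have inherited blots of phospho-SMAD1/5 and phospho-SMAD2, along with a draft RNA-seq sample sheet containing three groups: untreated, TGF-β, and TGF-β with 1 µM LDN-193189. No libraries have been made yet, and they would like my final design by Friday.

The list will only be right if the third group really lacks the SMAD1/5 response, and as drafted it probably won't. That much LDN-193189 abolishes phosphorylation after BMP but only reduces it after TGF-β. Any gene satisfied by the leftover signal would land in my "independent" column.

I need a group with 1 µM LDN-193189 plus roughly 0.125–0.25 µM SB-431542. Perhaps inhibited ACVR1 still hands SMAD1/5 to TGFBR1. That isn't established, but slight TGFBR1 inhibition does remove the remainder before it does much to SMAD2. Too much would create the opposite error and put SMAD2/3 targets on my list.

So I will do protein work before ordering libraries. First I'll locate the phospho-SMAD1/5 peak, likely around one hour, to avoid confusing its decline with drug action. At that time I'll collect untreated cells and TGF-β cells with vehicle, each drug singly, the pair over a small SB-431542 series, and 10 µM SB-431542 as the fully blocked reference. Two BMP4 wells, with and without LDN-193189, will test the compound.

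For both normalized phospho-signals I'll compute (inhibited − unstimulated) / (TGF-β alone − unstimulated). My working dose will be the lowest that puts the pair at about zero for SMAD1/5 and near one for SMAD2. I can't borrow those numbers, since the residual is only documented qualitatively and the range comes from just a few mammary lines.

Next comes a cheap qPCR check. ID1 and ID3 induction should plunge, with JUNB induction holding. If JUNB sags, I'll reduce SB-431542 and repeat.

Friday's sheet will then have five groups: untreated, and TGF-β with vehicle, either drug, or both. The low SB-431542 group will help flag genes sensitive to that drug itself. Before anyone clones promoters, I'd like the leading candidates tested in cells deleted for SMAD1 and SMAD5. An incomplete knockdown could wrongly eliminate good ones.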